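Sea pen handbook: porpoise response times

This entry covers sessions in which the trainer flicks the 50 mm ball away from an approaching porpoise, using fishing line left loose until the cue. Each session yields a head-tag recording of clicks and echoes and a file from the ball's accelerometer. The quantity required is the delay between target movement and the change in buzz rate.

1. Plot an echogram, because it shows what the porpoise could hear.
2. Keep sharp V-shaped range traces, because gradual turns time poorly.
3. Measure latency from the apex. Accelerometer onset includes tightening and rotation, which barely affect echoes and can add about 100 ms, doubling latency.
4. Report gravity-free root-mean-square acceleration over 500 ms from the first transient, because pull strength affects responses.
5. Inspect echoes before the apex, since we only infer that early motion goes unnoticed. If responses appear by zero, also time from the first slope change.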